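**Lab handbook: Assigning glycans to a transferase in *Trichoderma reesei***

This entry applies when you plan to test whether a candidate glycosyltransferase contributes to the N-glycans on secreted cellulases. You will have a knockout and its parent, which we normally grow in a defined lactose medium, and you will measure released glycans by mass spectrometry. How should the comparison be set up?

1. Grow both strains in defined and rich media. Minimal medium hides the Och1 defect in *Aspergillus fumigatus* AfS35, so check that risk here.
2. Include uninoculated broths to expose background, and a constitutively complemented knockout to test strong expression.
3. Analyse equal amounts of secreted protein for comparability. Accept parental peaks absent from knockout and blank and restored by complementation.
4. Treat matching profiles as inconclusive, since peaks unique to the constitutive strain don't establish native activity.
5. Keep the defined medium if it separates parent and knockout. Otherwise use the rich one, or try others if both fail.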